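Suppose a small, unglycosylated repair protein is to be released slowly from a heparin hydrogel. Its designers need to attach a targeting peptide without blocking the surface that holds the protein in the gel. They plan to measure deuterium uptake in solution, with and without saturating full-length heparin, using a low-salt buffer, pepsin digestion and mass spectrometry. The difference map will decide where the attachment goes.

Choosing an attachment site requires contrast between protected and unprotected regions, and saturation can erase that contrast. With as little as one heparin chain per protein, uptake can fall everywhere while many peptides drop out of the data. The designers would then have no basis for preferring any site.

The most important choice is therefore the mixing ratio. Begin with five protein molecules per chain, which should give a tighter footprint and better coverage than two. Include a 30-second exposure to deuterium, since protection at this ratio appears early. Calculate the dose as:

Heparin (mg/mL) = protein (µM) × chain mass (kDa) / (1000 × proteins per chain).

For 25 µM protein and 16 kDa chains, this gives 0.08 mg/mL.

Laboratories differ in what they find, so compare coverage and 30-second uptake in replicate 5:1, 2:1, 1:1 and heparin-free samples. A well-covered, localized footprint at 1:1 justifies conventional ratios. Otherwise, titrate from 5:1 and attach the targeting peptide away from the regions that remain protected.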